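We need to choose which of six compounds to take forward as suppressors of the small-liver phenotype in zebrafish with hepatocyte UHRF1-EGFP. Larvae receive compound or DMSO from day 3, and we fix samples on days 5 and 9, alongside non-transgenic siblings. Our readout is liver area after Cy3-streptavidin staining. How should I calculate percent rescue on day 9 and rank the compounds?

Base the ranking on EGFP outlines. By day 7, these transgenic livers lose the endogenous biotin signal that streptavidin reveals, whereas siblings retain it. With Cy3, your DMSO baseline could approach zero, and a compound that merely preserved staining could look like your best growth rescue. Discarding unstained larvae could eliminate the baseline group.

Siblings still need Cy3, so establish that the labels are interchangeable. Leave samples unbleached, and independently trace both channels in day 5 transgenics. Average ln(EGFP area / Cy3 area) across larvae, then exponentiate the mean and its confidence limits. Any departure from one should be small beside a worthwhile rescue, with no trend across liver sizes. Failing that, use sections or a separate liver reporter in all groups.

Then calculate percent rescue = 100 × (T − V) / (S − V). T and V are mean EGFP left-lobe areas in treated and DMSO transgenics, and S is the mean Cy3 area in DMSO siblings.

Confirm leading compounds anatomically, because EGFP can miss tissue that has silenced the transgene. List preserved staining as its own outcome.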